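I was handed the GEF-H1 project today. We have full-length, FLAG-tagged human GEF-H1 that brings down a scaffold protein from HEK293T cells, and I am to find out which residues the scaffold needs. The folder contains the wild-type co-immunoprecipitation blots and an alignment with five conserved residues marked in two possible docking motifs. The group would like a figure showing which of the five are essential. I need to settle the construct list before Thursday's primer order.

My first instinct is to make five alanine mutants and call every missing scaffold band a lost contact. But a substitution can also raise phosphorylation at distant S886, which holds GEF-H1 inactive. S399A loses IKKε binding this way, although that serine is dispensable. Normal expression and solubility would not warn me.

So I need each mutation with and without S886A. Adding wild type and S886A alone makes twelve constructs. I will confirm the numbering in our isoform first.

I will run all twelve together and blot the precipitates for FLAG, scaffold and phospho-S886, with S886A as the antibody's negative control. After dividing by precipitated FLAG, I will compare singles with wild type and doubles with S886A, since removing inhibition may itself improve binding.

If phosphorylation rises and the double binds again, that residue probably acts through regulation. Partial recovery could mean both roles. Only loss on both backgrounds earns the label "possible contact", pending a folding check. I don't know how common the indirect route is, so the panel must decide for this scaffold.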